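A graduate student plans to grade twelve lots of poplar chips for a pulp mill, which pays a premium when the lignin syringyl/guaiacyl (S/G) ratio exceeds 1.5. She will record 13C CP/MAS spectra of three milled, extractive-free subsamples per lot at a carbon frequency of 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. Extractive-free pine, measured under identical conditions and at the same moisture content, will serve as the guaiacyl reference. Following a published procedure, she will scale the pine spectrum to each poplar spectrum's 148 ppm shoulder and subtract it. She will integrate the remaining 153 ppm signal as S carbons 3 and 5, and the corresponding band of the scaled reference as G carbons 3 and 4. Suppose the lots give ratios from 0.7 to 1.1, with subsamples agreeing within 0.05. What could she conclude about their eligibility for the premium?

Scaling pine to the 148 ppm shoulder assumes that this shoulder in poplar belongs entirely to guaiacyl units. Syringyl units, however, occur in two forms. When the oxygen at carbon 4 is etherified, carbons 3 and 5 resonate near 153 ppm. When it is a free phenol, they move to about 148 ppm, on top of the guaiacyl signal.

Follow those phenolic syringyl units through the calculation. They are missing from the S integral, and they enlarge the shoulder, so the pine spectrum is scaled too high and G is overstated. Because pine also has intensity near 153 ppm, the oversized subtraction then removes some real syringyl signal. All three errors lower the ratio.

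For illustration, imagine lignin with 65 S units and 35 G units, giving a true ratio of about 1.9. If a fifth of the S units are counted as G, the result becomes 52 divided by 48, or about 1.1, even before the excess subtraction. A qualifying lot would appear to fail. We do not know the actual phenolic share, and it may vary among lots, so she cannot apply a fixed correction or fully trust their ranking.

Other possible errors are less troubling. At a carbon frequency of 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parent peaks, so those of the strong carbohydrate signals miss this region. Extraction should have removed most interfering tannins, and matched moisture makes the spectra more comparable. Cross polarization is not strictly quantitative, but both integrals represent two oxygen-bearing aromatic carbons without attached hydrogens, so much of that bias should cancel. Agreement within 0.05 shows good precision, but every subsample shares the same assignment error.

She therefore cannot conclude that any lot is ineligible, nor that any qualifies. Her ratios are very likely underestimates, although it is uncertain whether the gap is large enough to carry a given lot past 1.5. What second measurement would settle it without favoring one ring type? A method that counts only units released by ether cleavage, such as thioacidolysis, risks the opposite error, because guaiacyl units are more often held by bonds between carbons. It could award the premium to a lot that does not deserve it. Whole cell wall HSQC is a better check, since it separates the S and G ring signals without cleaving the lignin or borrowing a pine line shape.

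She should report her present values as apparent ratios and run HSQC on the same milled material from all twelve lots. Results with subtraction are mixed among laboratories, so underestimation is a risk to test in her own samples. If HSQC also puts a lot well below 1.5, rejection is justified, whereas a value clearly above it supports the premium. HSQC is itself only semiquantitative, so she should agree with the mill beforehand on the method and on how to treat lots close to the threshold.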